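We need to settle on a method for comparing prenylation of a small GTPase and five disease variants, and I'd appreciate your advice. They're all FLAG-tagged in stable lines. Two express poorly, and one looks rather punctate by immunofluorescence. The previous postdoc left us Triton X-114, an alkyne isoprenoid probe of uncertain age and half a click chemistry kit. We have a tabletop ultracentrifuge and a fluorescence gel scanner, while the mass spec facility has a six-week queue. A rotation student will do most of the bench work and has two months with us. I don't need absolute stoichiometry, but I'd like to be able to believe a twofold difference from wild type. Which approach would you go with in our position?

Go with Triton X-114 partitioning and quantitative FLAG blots. A student can learn it in a fortnight, it reports the steady-state lipidated fraction, and each variant is its own expression control.

Lyse a 6-cm dish in cold 1% precondensed Triton X-114 in Tris-saline with 5 mM magnesium chloride and protease inhibitors. Clear it cold, keeping the pellet, then warm to 37°C for five minutes and spin at room temperature. Wash each phase once, equalise volume and detergent, and blot matched proportions with a fluorescent secondary if your scanner suits. Use more cells for the poor expressers, check linearity with a dilution series, and run four independent experiments.

First establish the assay window using wild type, a mutant lacking the prenylated cysteines, and overnight lovastatin at 10 to 20 µM. A half-and-half mix of wild-type and cysteine-mutant lysates will show whether you can resolve twofold. Always blot the pellet, particularly for the punctate variant, which may be aggregated.

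If your GTPase is also palmitoylated, or the controls separate poorly, use click labelling with fresh reagents, FLAG immunoprecipitation and in-gel fluorescence normalised to FLAG. It's also the best confirmation of hits, though turnover affects labelling. I'd skip ultracentrifugation, which measures membrane association, and save mass spec for a result that needs chemical identification.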